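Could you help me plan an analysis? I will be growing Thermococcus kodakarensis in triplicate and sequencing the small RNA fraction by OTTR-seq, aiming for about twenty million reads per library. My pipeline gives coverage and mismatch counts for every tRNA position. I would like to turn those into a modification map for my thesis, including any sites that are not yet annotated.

The usual approach accepts every significant site above 5% mismatch, and in this kind of library that is risky at G and C. With no known modification present, they run higher than A and U and often qualify, even when tested against their own base. At your depth, a small, steady excess can give a tiny p-value, modified or not. Here is what I would do.

1. Keep mature tRNA reads, and compute mismatches divided by coverage.
2. Compare each site with its base's 75th-percentile rate using a beta model, and require adjusted p < 0.05.
3. Most importantly, tally by base the fraction of trusted unmodified positions that are significant and over 5%. Use well-covered ones, distant from known modifications.
4. Where G or C clearly outpaces A and U, provisionally require over 10% for that base, keeping 5% elsewhere. Retain 5% everywhere if all backgrounds fall far short of it.

Build the thesis map from those calls, show lesser significant sites in a second colour as candidates, and label the remainder "not detected".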